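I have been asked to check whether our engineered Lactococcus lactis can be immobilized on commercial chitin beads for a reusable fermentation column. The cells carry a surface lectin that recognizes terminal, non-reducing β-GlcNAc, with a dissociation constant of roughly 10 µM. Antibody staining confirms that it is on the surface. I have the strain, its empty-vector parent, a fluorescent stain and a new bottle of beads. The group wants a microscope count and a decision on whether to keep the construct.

My first thought is to rinse the beads and add cells, but what would the lectin hold? Each long chitin chain offers it just one end, which may be buried in crystalline material. At this affinity a cell needs several bonds at once, and plentiful lectin cannot help if too few ends lie within reach. Bare beads could make me discard a working construct. I should first cut new ends with chitinase.

1. I will wash out the storage solution and save some untreated beads for comparison.
2. I will partially digest the rest with mixed endo- and exochitinases from Trichoderma viride. My unvalidated starting point is 0.1–1 mg/mL at pH 6 and 25 °C, sampled at 15, 60 and 240 minutes.
3. I will wash thoroughly, since released GlcNAc and diacetylchitobiose could occupy the lectin.
4. I will suspend stained cells in binding medium, with 10 mM CaCl₂ if the lectin needs calcium, and mix each strain with each bead preparation at 3:1, cells to beads.
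5. To 200 µL of mixture I will add 1 mL of medium, invert and wait two minutes. I will invert again, allow ten seconds for settling, remove the supernatant and repeat the wash once.
6. I will count about ten comparable fields per condition and calculate attached/(attached + free), which leaves out cells already washed away. Cell clumps will not count as adhesion.
7. I will adopt the mildest digestion that clearly separates the strains and leaves the beads whole, then check that free GlcNAc competes.

I expect heavy coating only where displaying cells meet digested beads, and the difference could be nearly all or nothing. Still, the evidence comes from one lectin on yeast and one bead source, with end exposure inferred. My untreated beads will tell me whether digestion matters for these bacteria.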